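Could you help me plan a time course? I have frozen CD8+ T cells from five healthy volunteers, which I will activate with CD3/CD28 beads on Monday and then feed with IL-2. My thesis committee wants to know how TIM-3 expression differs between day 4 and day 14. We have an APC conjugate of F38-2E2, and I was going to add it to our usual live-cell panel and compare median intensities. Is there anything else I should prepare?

Late IL-2 effectors can store much of their TIM-3 internally, so surface staining may fall even as total protein climbs. Your live-cell panel could therefore give your committee the opposite of the true trend. Measure both pools at each harvest.

After staining with fixable viability dye and anti-CD8, split each sample in two. Stain both halves with saturating anti-TIM-3 on ice for 30 minutes. Wash, fix for about 15 minutes in 2% paraformaldehyde, wash again, and try five minutes in 0.1% Triton, checking that your staining tolerates it. Block with serum. Restain one half with the same conjugate for 30 minutes to obtain the total, leaving the surface half in buffer. Wash twice and acquire.

Subtract identically processed fluorescence-minus-one backgrounds, then calculate each volunteer's day 14/day 4 ratio separately for surface and total medians. Titrate the second stain on TIM-3-negative cells, since permeabilization increases nonspecific binding.

The evidence is narrow and this flow adaptation needs validating, so freeze whole-cell lysates on both days and confirm the direction by immunoblot.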